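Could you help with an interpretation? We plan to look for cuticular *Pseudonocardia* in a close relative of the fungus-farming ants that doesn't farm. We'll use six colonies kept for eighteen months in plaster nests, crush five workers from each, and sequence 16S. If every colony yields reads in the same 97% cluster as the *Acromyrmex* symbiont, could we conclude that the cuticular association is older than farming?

Your claim concerns where the bacterium lives, while your evidence would come from the entire animal. Once neighbouring compartments are pooled, a signal from either gets attributed to whichever the investigator had in mind. People measuring delivery into a cultured cell sheet can be fooled this way, because loose cells on top take up the reporter and are counted with the sheet.

In your extract, the unintended contributor would be the gut. An internal population could make a bare cuticle look colonised and push your origin too far back. I can't say that your species has one, but several fungus-farming lineages carry gut *Pseudonocardia* in that very cluster.

Even a true surface signal would leave doubt. Captive fungus farmers can acquire cuticular *Pseudonocardia* that they lack in nature, probably because their gland secretions support newcomers. *Acromyrmex* holds its own strains for years, but that is no assurance for another genus.

Treat the result you describe as leaving natural cuticular status unknown. Preserve young workers and foragers from several wild nests immediately, and sequence their dissected propleural plates and guts as separate samples, with blanks. Put the species on your tree as a carrier only if those field plates are consistently positive.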